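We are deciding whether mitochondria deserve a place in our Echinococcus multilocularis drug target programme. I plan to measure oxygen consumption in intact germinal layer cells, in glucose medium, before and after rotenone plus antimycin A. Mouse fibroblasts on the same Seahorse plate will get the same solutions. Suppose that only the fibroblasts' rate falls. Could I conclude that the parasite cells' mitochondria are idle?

Most people would blame stale stocks, but a fall in the fibroblasts would rule that out.

The weak point is inferring that a process is absent because a drug fails to stop it. An idle process and an active one that escapes the drug give the same flat line. You could therefore assign all the parasite's oxygen use to other reactions, and abandon a useful target.

Intact germinal layer cells can show exactly that flat line, yet FCCP still increases their consumption and depolarizes their mitochondria. The observation rests on one laboratory's work and has no established explanation. Your result would leave the mitochondrial share undetermined.

Look for a positive response instead. After 1.5 µM oligomycin, inject FCCP at about 0.4–0.5 µM, or matched DMSO, and express each well's rise as a fraction of its pre-injection rate, with no inhibitor subtraction. Stain parallel cells with 0.1 µM TMRE. A higher rate together with weaker fluorescence would indicate working mitochondria that can be uncoupled.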